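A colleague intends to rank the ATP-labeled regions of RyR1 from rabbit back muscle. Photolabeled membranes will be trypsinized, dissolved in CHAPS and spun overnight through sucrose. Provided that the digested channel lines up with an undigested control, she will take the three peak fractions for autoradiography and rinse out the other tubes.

Keep all the tubes, the pellet and a sample of the unspun digest. Nicked RyR1 lines up with intact channel even though most of its heavily labeled 70-kDa C-terminal fragment stays higher up, so those three fractions would rank that region too low. Compare proportional loads across the gradient with the unspun sample, alongside controls labeled in excess ATP. Identify competable bands outside the peak by N-terminal sequencing, because the labeled calcium pump sediments beside the shed piece. Rank the regions only after counting each channel fragment wherever it lies.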